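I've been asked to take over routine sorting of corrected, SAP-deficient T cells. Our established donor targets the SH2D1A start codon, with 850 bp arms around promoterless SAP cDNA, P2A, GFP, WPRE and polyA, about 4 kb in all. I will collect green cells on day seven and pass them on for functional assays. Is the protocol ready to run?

Packaging is the obvious worry, but 4 kb is comfortably below the AAV limit of about 4.7 kb.

What gives me pause is handing over cells as corrected on the strength of their colour. A stand-in overstates rescue if it can appear while a later requirement fails. That happens at this very locus when GFP follows the cDNA and a polyA with a promoter of its own. Half the cells can be green with essentially no SAP, perhaps because the native promoter is suppressed.

For that, GFP needs a separate route to expression, and this map offers none. Ribosomes reach it by translating SAP and then P2A, from one message made by the native promoter. SH2D1A is active in T cells, and there this design gives normal SAP levels with closely matching green and SAP-positive fractions. I'll run the protocol as written, gating against unedited cells and collecting the green ones.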